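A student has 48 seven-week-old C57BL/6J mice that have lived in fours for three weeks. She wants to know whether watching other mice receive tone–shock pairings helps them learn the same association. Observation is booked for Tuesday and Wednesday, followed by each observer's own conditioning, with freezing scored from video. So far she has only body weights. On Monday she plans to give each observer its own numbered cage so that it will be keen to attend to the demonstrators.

**1. What will produce her freezing scores?**

Early freezing reflects what a mouse picked up from the demonstrators. Later freezing reflects its own pairings, strengthened by that experience. Housing also contributes, because C57BL/6J observers isolated from just 24 hours before observation freeze less, chiefly during their own conditioning. Grouped observers can reach roughly twice the freezing of naive mice, and Monday's move risks part of that advantage, however interested the mice become.

**2. What should she do instead?**

She should keep each foursome together, housed apart from the demonstrators, and move it intact to a clean cage on Monday.

On Tuesday, each observer gets five minutes in the chamber and one unsignaled priming shock (0.5 mA, two seconds). It then watches two demonstrators receive ten pairings, one every 120 seconds, with the shock ending a 30-second tone. Waiting mice stay outside the room, since distress calls can teach them too. Every observer spends the night with its usual cagemates.

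On Wednesday, she repeats the observation, holds each observer alone in a clean cage for only about 15 minutes, and gives five tone-only trials and five pairings. A pilot should identify a shock level that leaves freezing below ceiling.

**3. How should she judge the outcome?**

Percent freezing is 100 × seconds immobile ÷ seconds scored, using 30 seconds for tones alone and the 28 preshock seconds for pairings. Trials 1–6 measure socially acquired fear, because trial 6 is scored before its shock. Trials 7–10 measure direct acquisition. She should compare observers with identically housed and primed controls whose demonstrators get only tones, and include an unpaired group to assess nonassociative freezing.

The housing evidence is thin, and the mechanism is unknown. To learn whether isolation reduces the social boost or conditioning generally, she would cross housing with observation and test the interaction.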